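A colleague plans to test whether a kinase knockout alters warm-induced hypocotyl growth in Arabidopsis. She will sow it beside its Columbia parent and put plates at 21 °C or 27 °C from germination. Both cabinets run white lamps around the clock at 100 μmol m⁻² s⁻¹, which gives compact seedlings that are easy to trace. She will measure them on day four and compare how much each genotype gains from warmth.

What stands out is bright, uninterrupted light on seedlings warmed from the very start. Under those conditions Columbia gains only about 20% in length, largely because the blue-light receptor CRY1 restrains the response. A knockout with a serious defect could look much like its parent, since there is so little response to lose.

Lowering the light to 10 μmol m⁻² s⁻¹ raises the expected gain to about 150%. Stopping at 40 gives only half of that. She should first grow Columbia at both temperatures, at 100 and at 10, in her own cabinets, because other lamp spectra may give other values. She should record millimeters as well as percent increase, calculated as 100 × (warm − cool) / cool.

If the project requires bright light, she can stay at 100 and retest with four days at 21 °C before moving half the plates to 27 °C for another four. A mutant's behavior on one schedule won't predict its behavior on the other. Otherwise, unless her bright pilot responds strongly, she should compare the genotypes at 10.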